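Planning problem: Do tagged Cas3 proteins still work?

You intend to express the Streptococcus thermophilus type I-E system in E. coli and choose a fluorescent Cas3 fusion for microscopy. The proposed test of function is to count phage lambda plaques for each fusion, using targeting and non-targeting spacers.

Add a strain carrying targeting Cascade and empty vector. In E. coli, the Aggregatibacter actinomycetemcomitans I-F1 Cascade suppresses M13 plaques without its nuclease, which a non-targeting spacer cannot reveal. That is not established for your system, but the control is cheap.

Plate it in triplicate beside untagged Cas3 and the fusions, matching host, crRNA and induction. If Cascade alone gives no protection, read the plaques normally. If it protects partly, credit fusions only with the excess. If it protects about as well as the complete system, try multicopy plasmid transformation with the same controls.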